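Harvesting a dome of culture gel is meant to gather the organoids grown from the cells plated in it. With the adrenal tumour pheochromocytoma, however, cells migrate and organoids arise on the surrounding plastic, so a dome-only harvest understates the yield.

Likewise, spinning a lysate is meant to remove debris. After ordinary doses of the crosslinker DSP, it also removes most of a fragment of the protein FMRP, probably enmeshed in large assemblies. Both procedures assume that the target stays in the portion kept.

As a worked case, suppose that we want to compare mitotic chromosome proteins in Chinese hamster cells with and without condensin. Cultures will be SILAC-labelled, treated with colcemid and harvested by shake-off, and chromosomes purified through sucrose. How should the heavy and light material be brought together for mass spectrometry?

Again only one portion is kept, and anything that alters the target's behaviour can move it elsewhere. The chromosome fraction is the equivalent of the dome or cleared lysate, and weakened chromosomes may never reach it. Their proteins would then be scored as depleted. In chicken cells, early mixing under-recovers condensin-depleted chromosomes by about half, probably because they are fragile, and histone normalization may fail to mend the ratios.

For hamster cells this remains a suspicion, which pilot measurements of recovered DNA per mitotic cell should settle. Comparable yields permit mixing cells. Otherwise, since broken chromosomes cannot be gathered up like organoids, grow additional mutant cells and isolate the populations separately. Pool about three preparations apiece, assay with PicoGreen before SDS addition, and combine equal DNA masses. Apply H4 normalization only when the core histone ratios already lie close to one.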